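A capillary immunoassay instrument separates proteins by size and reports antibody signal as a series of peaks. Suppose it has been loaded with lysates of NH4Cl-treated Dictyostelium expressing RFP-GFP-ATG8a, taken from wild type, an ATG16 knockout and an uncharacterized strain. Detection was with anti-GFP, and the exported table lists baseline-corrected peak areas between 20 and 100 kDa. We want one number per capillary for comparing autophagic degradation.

A hasty integration at 27 kDa could report no degradation even in wild type, because cleavage need not liberate GFP.

Each reporter starts at roughly 70 kDa. Losing ATG8a while RFP and GFP remain attached leaves roughly 54 kDa. Both molecules contain one GFP, so their peak areas, A, approximately track their abundance. Product divided by total then gives the comparative index:

Fraction cleaved = A54 / (A54 + A70).

This assignment rests on limited evidence, so verify that the smaller species contains RFP and declines without ATG16. Add A27 above and below the line only if an autophagy-dependent peak appears there.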